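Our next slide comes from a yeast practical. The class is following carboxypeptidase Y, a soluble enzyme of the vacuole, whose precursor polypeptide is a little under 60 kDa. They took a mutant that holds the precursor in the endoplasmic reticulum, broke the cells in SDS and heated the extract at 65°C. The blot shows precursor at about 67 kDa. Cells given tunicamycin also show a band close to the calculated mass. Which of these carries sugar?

Most of you will say the upper one, and you are right. Let us see why that answer is safe.

Suppose we were blotting a permease with a dozen membrane helices. Heating it in SDS could produce a tidy aggregate band just above its predicted size, and the real glycosylated monomer might be the faint band underneath. We would withhold both labels until we had seen an unheated sample extracted cold in mild detergent.

Now look at the description of our enzyme. It is soluble. It has no bundle of membrane helices to stick together or to bind SDS oddly, so we have no reason to repeat the extraction.

We therefore reason as usual. Each core N-glycan adds roughly two to three kilodaltons, so a few of them account for the gap. Tunicamycin blocks their addition, and newly made precursor then runs near its calculated mass. Label the upper band glycosylated precursor and the new band unglycosylated precursor. For confirmation, digest with Endo H beside a mock reaction and look for the upper band to drop.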